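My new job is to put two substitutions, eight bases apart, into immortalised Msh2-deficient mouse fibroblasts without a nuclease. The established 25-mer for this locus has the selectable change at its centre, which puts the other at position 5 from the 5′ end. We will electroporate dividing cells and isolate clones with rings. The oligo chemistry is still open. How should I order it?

I need two pieces of information to stay joined, yet the drug will report on only one. If a cell nicks the connection between them, it can keep the useful centre and discard the rest. Reinforcement therefore belongs on the connection itself.

In embryonic stem cells, the 5′ arm of such an oligo usually loses its first six to eight bases, apparently to an endonuclease. Nobody has identified it, so I can only suspect that fibroblasts behave alike. If they do, a plain oligo would leave me laboriously expanding clones that mostly lack the outer substitution.

I'll borrow the placement that works in stem cells. Position 13 will be a locked nucleic acid, position 5 ordinary DNA, and linkages 5–6, 6–7 and 7–8 phosphorothioate. I won't move those three to the terminus, where they fail to improve retention, or leave a gap after position 5, which weakens the rescue. I'll run a phosphodiester version alongside, plate generously, and multiply each oligo's colony yield by its fraction of double mutants. The protected one should win if the same trimming operates here.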